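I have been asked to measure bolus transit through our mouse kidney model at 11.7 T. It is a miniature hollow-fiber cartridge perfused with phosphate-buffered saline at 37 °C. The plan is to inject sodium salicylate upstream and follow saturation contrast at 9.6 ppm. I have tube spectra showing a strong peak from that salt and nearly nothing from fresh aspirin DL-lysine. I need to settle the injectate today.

This contrast arises when salicylate's saturated phenolic proton exchanges with water. Aspirin acquires that proton only on hydrolysis. In a live mouse I would test it anyway, because esterases unmask it within minutes and it can then outperform injected salicylate, apparently through better delivery. My circuit, though, carries only buffered saline, with no enzymes or albumin. Aspirin would pass through almost entirely intact, so the tube spectra are a sound guide. I will inject sodium salicylate as planned and plot 1 − saturated/unsaturated signal against time, subtracting the preinjection mean.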